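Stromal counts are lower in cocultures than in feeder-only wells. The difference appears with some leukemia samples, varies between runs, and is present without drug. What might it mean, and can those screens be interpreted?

Most likely, some leukemia samples are detaching the feeders. Primary leukemia cells added in fresh serum-free medium can open holes in a healthy monolayer within a day, then form mixed clumps that software cannot segment. Feeder-only wells stay intact, and even aliquots from one patient can differ. Crowding, nutrient depletion, acidification, thaw quality and feeder condition may also contribute.

Check these in order:

1. Inspect raw images with segmentation overlays. Blasts can hide stromal nuclei or cause misclassification. If the monolayer is intact, retrain the classifier or use nuclear-labeled feeders.
2. If there are holes and clumps, suspend the blasts in freshly collected, centrifuged screening medium conditioned on separate stromal dishes for three days. Add this to the existing medium as one third of the final volume. The mechanism is unknown and the benefit uncertain in size, so compare with fresh medium on your feeders.
3. If loss persists or the medium yellows, titrate an affected sample at a quarter, half and full density, and test its spent medium on feeders alone. Damage suggests depletion or soluble factors, so seed fewer blasts.
4. Compare stromal loss with post-thaw viability and T cell content. Remove dead cells or deplete CD3 cells if either tracks with it.
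5. Image before and after washing. If cells disappear then, switch to no-wash staining.

The screens are usually interpretable if stromal loss is modest, vehicle-treated blasts remain viable and replicates agree. Normalize to the same sample's vehicle cocultures on the same plate, including for stromal toxicity. Flag comparisons between samples, because weaker support can exaggerate drug sensitivity. Strong detachment makes potency estimates unreliable, so repeat those screens with stroma-conditioned medium. If control blasts are dying, repeat at lower leukemia density.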